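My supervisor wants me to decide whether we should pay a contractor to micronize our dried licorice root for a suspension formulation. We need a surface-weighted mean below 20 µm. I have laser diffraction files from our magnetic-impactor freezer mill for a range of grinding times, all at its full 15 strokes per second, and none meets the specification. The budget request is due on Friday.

These files only show what our mill does at 15. A magnetically driven impactor can grind finer at a moderate rate, perhaps halving the diameter where extra time achieves nothing. That could remove the need for a contractor, though I must check it on licorice.

Before requesting money, I'll mill equal loads at 8, 10, 12 and 15 per second for four 3-minute cycles and compare their surface-weighted means. Then I'll tune duration at the best rate and repeat with new loads. I'll recommend outsourcing only if that powder still misses 20 µm.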